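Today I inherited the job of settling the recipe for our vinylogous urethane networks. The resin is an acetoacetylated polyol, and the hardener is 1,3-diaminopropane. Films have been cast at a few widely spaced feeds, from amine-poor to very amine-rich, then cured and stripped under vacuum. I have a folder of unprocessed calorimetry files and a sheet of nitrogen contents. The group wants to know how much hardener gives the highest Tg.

Ordinarily I would fit a rising curve with a plateau and recommend a comfortable excess, but that assumes every pendant amine can still become a crosslink during stripping. With this hardener, three spacer atoms plus three gives a six-membered ring. The loose end can probably fold onto its own enamine and remain there as an aminal through the heating. I should expect a peak, which a plateau fit would hide.

So I will plot the raw Tg values with their transition widths, then fill in feeds closely between 1 and 2.5 amines per acetoacetate. My provisional recommendation is 1.0–1.2. I also need a long diamine series, which should flatten out under identical treatment.

The nitrogen sheet cannot reassure me, since it can read stoichiometric even where Tg has dropped. I will use swelling to compare crosslinking. As the evidence for rings is indirect, I also want spectra before and after stripping, watching for bands at 1739 and 1238 cm⁻¹ without the ketone at 1714 cm⁻¹.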